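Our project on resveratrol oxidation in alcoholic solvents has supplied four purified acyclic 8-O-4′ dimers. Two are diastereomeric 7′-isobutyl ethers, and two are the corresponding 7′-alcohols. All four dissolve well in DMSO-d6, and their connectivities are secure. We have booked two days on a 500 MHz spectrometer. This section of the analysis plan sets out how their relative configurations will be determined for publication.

The primary criterion will be the C-7′ and C-8′ shifts within each pair. The familiar coupling rule will not be applied in DMSO-d6, where erythro rises to about 6 Hz and becomes indistinguishable from threo. Replacing the hydroxyl with an ether does not restore the gap, and ROE measurements offer no remedy.

All carbon spectra will share one solvent, temperature and acquisition protocol. HSQC and HMBC will identify the two carbons, whose order switches between alcohols and ethers. Ether will be compared with ether, and alcohol with alcohol. In each pair, the member with both shifts higher by approximately 0.5–1 ppm will be treated as the threo candidate.

For corroboration, the alcohols will be redissolved in acetone-d6. The candidate should show the wider H-8′ doublet, near 7 Hz against slightly below 6 Hz. A mismatch will make the assignments tentative. That test has not been established for ethers and would need a known pair to validate it, so their configurations will be reported as resting on carbon shifts.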